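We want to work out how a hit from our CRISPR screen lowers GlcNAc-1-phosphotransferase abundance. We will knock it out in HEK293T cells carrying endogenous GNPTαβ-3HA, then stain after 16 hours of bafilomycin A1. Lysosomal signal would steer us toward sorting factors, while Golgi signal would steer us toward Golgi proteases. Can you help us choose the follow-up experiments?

Establish delivery before choosing. Prolonged bafilomycin can leave GNPTαβ staining in the Golgi without showing where it is normally degraded, although that rests on unquantified staining in one LYSET-knockout line.

Blot untreated wild-type and knockout lysates and isolated lysosomes for intact protein and 15–20 kDa HA fragments, using long exposures. In parallel, give E64d, leupeptin and pepstatin A for 24 hours before isolation and staining, since digestion can hide delivery. Pursue sorting factors if knockout lysosomes show extra protein or fragments in either arm. Otherwise, keep both mechanisms in play.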